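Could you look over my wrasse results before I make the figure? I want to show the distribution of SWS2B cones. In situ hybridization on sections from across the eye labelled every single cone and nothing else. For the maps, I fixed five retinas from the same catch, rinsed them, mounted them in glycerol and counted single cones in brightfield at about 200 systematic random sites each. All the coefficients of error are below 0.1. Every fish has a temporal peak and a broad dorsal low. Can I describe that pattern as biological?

Yes, you can. A sparse region would be suspect if the counted retina had been through wholemount hybridization, which seems to remove photoreceptors in patches and can create false dips or move peaks. Your probes only touched separate sections. The retinas you counted went from fixative to rinse to slide, so that source of loss does not apply, and your existing counts will do.

Finish the analysis in the ordinary way. Convert each single-cone count to cells per mm² by dividing by the frame area. Since the label is in all single cones and only in them, these values are also the SWS2B cone densities, with no adjustment for hybridization. Add some closely spaced sites in the temporal retina if the summit is poorly resolved. Then smooth each map with a Gaussian kernel scaled to your grid spacing, and take the peak value and location from the result.

Show all five retinas in the same orientation and on one colour scale, and describe the temporal peak and dorsal low as features of these fish.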